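**When the baseline gait is already poor**

When you use automated gait analysis to measure a mild injury in an unfamiliar mouse strain, standard coordination measures can miss a lasting deficit. This happens on CatWalk in young adult male A/J mice, eight weeks after a 35 kdyn T10 spinal contusion.

Sham-operated A/J mice already have abnormal print positions and a regularity index near 50%, against 80–90% in C57BL/6 and BALB/c shams. Neither measure clearly separates injured A/J mice from shams, so relying on them would suggest recovery. Yet Basso Mouse Scale scores stay below normal, and injury changes the time spent on girdle support (both forepaws or both hindpaws alone) and four-paw support.

**Why the readouts disagree**

The poor baseline probably hides the injury's effect on print position, and may do the same for regularity. One possible explanation for the support changes is that injured mice redistribute their weight. Another is that they walk more slowly, which also alters how long each paw combination stays on the ground.

**Choosing measures for your strain**

Before surgery, record at least three uninterrupted crossings per mouse, with speeds, from a few animals, ideally alongside C57BL/6. Repeat this in shams at your planned test time. Sham regularity of 80–90% or more, with print positions like those of C57BL/6, makes baseline masking unlikely but does not guarantee detection of injury. Poor scores only in slow runs point to speed. Poor scores at matched speeds point to a real strain difference in gait, provided the prints are correctly detected and labelled.

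In A/J mice, include both girdle and four-paw support. Compare injured animals with same-strain shams, since another strain's norms would make even the shams look injured. Check whether differences survive adjustment for speed, and read any null gait result alongside Basso scores.

**Beyond mild contusion in A/J males**

Don't assume that the same measures work best in females, at other ages or at earlier time points. In another strain with a poor baseline, support measures are the first thing to try, but confirm that they separate injured mice from shams. Girdle and four-paw support can miss mild contusion in BALB/c. After a 60 kdyn contusion, A/J mice lack the plantar stepping that gait analysis requires.

**Where standard coordination measures still work**

Eight weeks after the same mild contusion, print position detects injury in male C57BL/6 and BALB/c mice. Regularity index detects it in BALB/c, although it can miss it in C57BL/6, which recover almost fully. Keep these measures where they work. In A/J mice, add girdle and four-paw support, and do not conclude recovery from regularity and print position alone.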